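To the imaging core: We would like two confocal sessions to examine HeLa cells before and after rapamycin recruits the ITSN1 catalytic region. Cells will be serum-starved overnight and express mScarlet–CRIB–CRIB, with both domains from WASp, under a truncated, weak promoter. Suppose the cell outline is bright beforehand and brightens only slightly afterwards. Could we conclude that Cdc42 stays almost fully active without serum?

Thank you for the details. Your interpretation takes the location of a two-headed probe as evidence of a single binding partner. When one head lets go, however, the other keeps it nearby to rebind, and this can favour minor partners as well as the chosen target.

Here the minor partners may be phosphoinositides, with which WASp interacts, though that mechanism is unproven. Any sensor held that way would inflate your estimate of resting activity and probably shrink the later rise, so both halves of your result could come from the construct.

You couldn't draw that conclusion. Directly repeated WASp CRIB domains outline unstimulated HeLa cells even when the promoter is weak, and the outline can't be assumed to report Cdc42. Please bring dimericTomato fused to one CRIB, or move mScarlet between your two domains. Either arrangement lessens the resting rim without necessarily removing it, and responds better than a lone domain. Bring cells expressing free fluorescent protein too. We will compare baselines in the first session and record five-minute rapamycin responses in the second, looking for roughly 30% cytosolic loss with the dimer.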